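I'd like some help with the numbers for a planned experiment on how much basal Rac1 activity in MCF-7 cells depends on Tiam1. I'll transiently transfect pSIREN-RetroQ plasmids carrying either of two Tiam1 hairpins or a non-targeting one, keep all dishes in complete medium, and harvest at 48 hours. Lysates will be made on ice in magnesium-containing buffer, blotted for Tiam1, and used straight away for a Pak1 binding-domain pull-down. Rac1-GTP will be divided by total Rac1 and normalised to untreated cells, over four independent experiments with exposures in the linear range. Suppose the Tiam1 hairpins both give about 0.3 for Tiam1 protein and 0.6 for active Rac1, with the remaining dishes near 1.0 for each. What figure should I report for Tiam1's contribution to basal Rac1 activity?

Let's start with what the dishes receive besides a Tiam1 hairpin. Transfection reagent perturbs membranes, plasmid DNA can provoke stress responses, and hairpins compete for the microRNA machinery. Any of these might alter Tiam1 or Rac1, but to explain our result they would have to lower active Rac1 by about 40%. The non-targeting dishes get all three and sit near 1.0 for both readouts, so that effect is negligible here. Two different hairpins agreeing also makes a sequence-specific off-target effect unlikely.

Then we follow the handling. Serum stimulates Rac1, but every dish has it, so it simply defines basal as growth in complete medium. Rac1 can hydrolyse its GTP after lysis, but cold, immediate processing limits that, magnesium keeps the nucleotide bound, and a shared proportional loss cancels in the ratio. The Pak1 domain also captures Cdc42, which a Rac1-specific blot ignores. None of this offers a plausible source for a 40% difference.

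Now we do the arithmetic. Active Rac1 falls by 1 − 0.6 = 0.4, while Tiam1 falls by 0.7. The remaining Tiam1, whether in untransfected cells or spread across all of them, may still be working. Dividing 0.4 by 0.7 gives roughly 57% for complete removal, but that assumes a proportional response without compensation from other exchange factors, which we haven't measured.

So we report that about 70% depletion of Tiam1 lowers basal Rac1-GTP by about 40% in MCF-7 cells in complete medium at 48 hours, giving each hairpin's value and its interval across the four experiments. We can fairly say that about 40% of basal activity depends on Tiam1, as a conservative figure given the partial knockdown.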